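Read hastily, the mirin literature would convince me that every reversed DNA replication fork restored by this nuclease inhibitor had been saved from degradation. But mirin also suppresses the gaps left by a competing restart pathway, and possibly steers more forks into reversal. Rescue can therefore exaggerate how many were being destroyed.

My amyloid reading has a firmer example. An inhibitor that stops membrane-damaging clusters forming on fibrils also disarms clusters already made from free protein, so these get assigned the wrong origin. In each case, the reagent touches a second process that feeds the same measurement.

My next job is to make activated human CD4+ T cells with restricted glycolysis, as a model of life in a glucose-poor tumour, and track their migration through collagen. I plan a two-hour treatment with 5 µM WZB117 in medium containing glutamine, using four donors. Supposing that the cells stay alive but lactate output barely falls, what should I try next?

My instinct would be to raise the dose until just short of toxicity, still trusting the compound to do one thing. But WZB117 is my mirin, and respiration corresponds to the competing restart pathway, or to the clusters from free protein. Crawling takes energy from either source, so I could blame glucose shortage for slowing that impaired respiration caused.

In these cells the drug can reduce oxygen consumption from 1 µM, probably off-target, whereas glycolysis stops fully only around 100 µM. Even my starting dose can't be presumed selective. Other labs' findings are mixed, so I need my own curves.

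I'll test 1, 5, 12.5, 25, 50 and 100 µM against vehicle, following respiration for 25 minutes with glutamine but no glucose, then acidification after adding 1 g/L glucose. A usable dose must strongly inhibit glycolysis, spare respiration and viability, and hold up over two hours in my migration medium. Any substitute inhibitor gets the same screen. Since quite possibly nothing will pass, I'll prepare to build the model by withdrawing glucose, with add-back as the control.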